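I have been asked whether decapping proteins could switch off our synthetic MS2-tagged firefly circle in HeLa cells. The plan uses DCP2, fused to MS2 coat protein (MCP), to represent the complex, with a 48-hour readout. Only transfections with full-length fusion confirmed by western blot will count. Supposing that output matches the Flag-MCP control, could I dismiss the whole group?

Failed expression would be the usual suspect, but the blot requirement covers that.

What bothers me is letting the catalytic subunit speak for its partners. Members of one complex can behave quite differently when tethered, probably because repression depends on what each recruits. A blank with DCP2 would fit so neatly with the missing cap that I would stop looking, and lose DCP1A.

I could conclude only that this fusion doesn't repress. DCP2 is ineffective on plasmid reporters too, yet DCP1A can take over 90% off a synthetic circle's output. So can the deadenylase CNOT7, which represses even with its active site disabled. The circle-decay factor YTHDF2 manages only about 40%, though on plasmid-derived circles.

I'll test MCP-DCP1A and MCP-CNOT7 individually, using effector mRNA, target and hairpin-free Renilla circle at 6:1:1. I'll judge each by its firefly/Renilla ratio relative to Flag-MCP, looking for 0.1 or less and for dependence on the hairpins.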